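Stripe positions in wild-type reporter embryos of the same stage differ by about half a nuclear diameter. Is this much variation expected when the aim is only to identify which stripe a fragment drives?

Yes, half a nuclear diameter is normal variation between embryos, and it won't affect which stripe you call. Assuming these are Drosophila pair-rule stripes, they repeat about every eight nuclei, so your scatter is a small fraction of the spacing. Slight differences in age and mounting angle can easily produce that much.

Score a handful of similarly oriented embryos in mid to late cycle 14, and record position as percent egg length. If a fragment gives a lone stripe whose identity is unclear, costain for the endogenous gene and see which stripe it overlaps. Otherwise, carry on as you are.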